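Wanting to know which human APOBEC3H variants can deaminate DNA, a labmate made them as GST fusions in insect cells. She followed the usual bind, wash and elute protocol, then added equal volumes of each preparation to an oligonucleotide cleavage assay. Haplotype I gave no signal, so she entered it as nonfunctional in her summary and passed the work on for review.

That entry is not supported yet. The haplotype I fusion may have been active until it came off the glutathione resin, a step that can silence it completely. The most useful change is to test every variant while it is still immobilised.

Capture, wash and assay without a break, as refrigerated beads lose activity. Resuspend each resin to 50% in deaminase buffer, and add 2 µL of 1 µM fluorescent substrate to 18 µL of slurry. Keep the beads moving at 37°C for two hours. Pellet them, expose the supernatant to uracil DNA glycosylase and then alkali, and calculate cleaved/(cleaved + uncleaved) from a background-corrected denaturing gel. E56A beads and glycosylase-free reactions should yield nothing, whereas uracil-containing DNA incubated with beads should be cut.

Match the variants by stained protein bands, because equal volumes can hide unequal amounts of enzyme.

The loss is unexplained and has been described for only one construct. To see whether it happened here, compare equal quantities of bound and released haplotype I from a single purification.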